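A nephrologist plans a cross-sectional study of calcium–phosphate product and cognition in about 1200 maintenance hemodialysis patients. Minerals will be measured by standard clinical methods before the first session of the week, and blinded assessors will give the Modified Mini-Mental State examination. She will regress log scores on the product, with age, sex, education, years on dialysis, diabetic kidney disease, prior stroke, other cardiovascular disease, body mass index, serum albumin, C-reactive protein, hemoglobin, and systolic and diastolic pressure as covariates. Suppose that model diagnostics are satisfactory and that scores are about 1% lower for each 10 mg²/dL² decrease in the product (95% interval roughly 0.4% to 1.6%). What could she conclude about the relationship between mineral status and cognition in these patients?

Regression on log scores estimates the proportional difference in cognition between patients who differ in calcium–phosphate product but are alike on the covariates. For someone scoring around 85 out of 100, a 1% difference is a little under one point.

Poor nutrition can lower both phosphate and cognitive performance, so it is reasonable to ask whether a dedicated nutritional index would remove the association. To do so, it would have to carry substantial information that the model lacks. The Geriatric Nutritional Risk Index, for example, is calculated from albumin and weight relative to ideal weight, which albumin and body mass index already represent. Broader scores also overlap considerably with these and with C-reactive protein, comorbidity and years on dialysis. Substituting such an index is unlikely to change the estimate much.

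She can conclude that a lower calcium–phosphate product is associated with slightly poorer cognition in these patients, independently of the measured demographic, vascular, inflammatory and nutritional factors. The difference is roughly 0.3 to 1.4 points per 10 mg²/dL², which is statistically clear but small for an individual. Its direction gives no support to the expectation that a higher product accompanies worse cognition over the range studied. Because the design is cross-sectional, it cannot say whether mineral status affects cognition or reflects how impaired patients eat and live, so it is not a reason to raise the product.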